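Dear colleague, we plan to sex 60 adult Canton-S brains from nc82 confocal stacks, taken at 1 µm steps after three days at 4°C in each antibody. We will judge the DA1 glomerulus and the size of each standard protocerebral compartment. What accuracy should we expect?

Antibody penetration is the usual worry, but three days in each should give even staining. I would question judging each compartment whole. When only part of a measured unit changes, the remainder shrinks the apparent effect. In biofilm assays, dissolving all the stain in a well can likewise let a heavy surface ring hide a response in the bottom film.

The strongest sex differences cut across your compartments, so these will look nearly alike. Left relying on DA1, you might reach about 85% and think that the limit.

You can expect nearly 100% from the same raw stacks. Using separate brains of known sex, compare slices at matching depths. Learn the ring around the mushroom body peduncle, the arch above the central complex and their lateral junction, all visibly larger in males. Test yourselves blind on fresh brains, then inspect those three first, followed by the pars intercerebralis region, with DA1 as support.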